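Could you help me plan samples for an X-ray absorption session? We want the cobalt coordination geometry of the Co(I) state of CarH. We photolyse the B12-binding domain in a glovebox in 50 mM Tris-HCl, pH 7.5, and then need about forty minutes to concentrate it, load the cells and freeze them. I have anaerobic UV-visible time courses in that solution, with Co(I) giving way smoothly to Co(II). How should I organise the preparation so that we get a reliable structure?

Change the buffer before you design the schedule. In Tris at room temperature, expect CarH-bound Co(I) to become Co(II) within about an hour. After forty minutes, much of your cobalt would be in the wrong state, and the X-ray spectrum would average the two. Your time courses cannot tell you that this deadline belongs to the protein, since the decay is slower in phosphate.

1. Before photolysis, exchange into 50 mM sodium phosphate, 100 mM NaCl, pH 7.5. This is a reasonable starting recipe, although it is not optimised. Use thorough desalting or repeated dialysis, because a tenfold dilution would still contain 5 mM Tris.
2. Keep a portion in Tris and test the two together. Give them the same pH, ionic strength, temperature, degassing and illumination.
3. Monitor the fall at 388 nm and the rise at 475 nm. If the curves are exponential, fit A(t) = A∞ + ΔA·exp(−kt). The half-life is ln(2)/k.
4. Calculate exp(−kt) at your handling time to estimate the surviving fraction. Keeping 90% for forty minutes requires a half-life of about four and a half hours. Phosphate may not deliver that, so concentrate before illuminating if you can, and freeze promptly.
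5. If the buffers give different rates, add increasing amounts of Tris to phosphate samples. Faster loss implicates that component, although it will not separate direct reaction from impurities or effects on the protein.
6. Rehearse the loading and freeze EPR samples along the way. The Co(II) signal should grow as the EPR-silent Co(I) disappears.
7. Watch for a superoxo EPR signal or Co(III) absorbance at 352–359 nm, which would point to air. Phosphate cannot rescue an aerated sample.

The evidence covers only two buffers and two forms of CarH, so rely on the gain you measure. Report the buffer, concentration, pH, temperature and freezing delay with the structure.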